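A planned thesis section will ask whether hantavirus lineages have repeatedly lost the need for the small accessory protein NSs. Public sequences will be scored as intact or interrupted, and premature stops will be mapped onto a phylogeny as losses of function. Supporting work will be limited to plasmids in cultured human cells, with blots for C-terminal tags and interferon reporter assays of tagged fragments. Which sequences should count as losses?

Interrupted reading frames and lost activity will be scored separately. In plasmid-expressed Puumala NSs, a stop at codon 21 preserves reporter inhibition, whereas one at codon 14 loses it. The codon 21 allele nevertheless lacks tagged bands, and its tagged 20-residue fragment is inactive, so the proposed evidence would count a false loss.

Functional scoring will rest on each exact stop allele, with downstream sequence preserved and its peptide unfused. A matched plasmid stopped at codon 2 will be checked by blot for products of later starts. Both will be assayed together with intact NSs and empty vector, in independently repeated experiments. Inhibition exceeding the codon 2 control will exclude a null call, regardless of tagged fragments, which will have untagged partners.

Because reporter activity might not carry over to expression levels in a natural host, the chapter will name the trait as reporter inhibition. Untested alleles will appear on the tree as truncations, and only those behaving like their no-product controls will be counted as losses.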